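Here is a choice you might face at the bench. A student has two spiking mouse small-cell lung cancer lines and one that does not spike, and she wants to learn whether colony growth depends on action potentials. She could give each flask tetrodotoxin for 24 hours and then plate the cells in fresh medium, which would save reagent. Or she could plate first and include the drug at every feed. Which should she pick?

She should put it in every feed. The two schedules sound like a weaker and a stronger version of one treatment, but they can move the result in opposite directions. With the drug always present, excitable cells of this kind make fewer colonies. After a single day's exposure and a wash, they can make more.

Why more? We don't know. Neurons can fire excessively when released from a block, and these cells might do likewise. They might also just tolerate replating better after a rest. What we do know is that tetrodotoxin washes off, so on the cheaper schedule her colonies would develop with no blocker there.

Have her plate the cells, wait until the following day, and then supply 1 µM tetrodotoxin or vehicle for 10 days. The line that doesn't spike gets the same treatment and should be unaffected. And don't let her economise with a three-day viability reading, because that misses the suppression. The flask treatment belongs to a project on drug withdrawal. For her question, the drug stays in until she counts.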